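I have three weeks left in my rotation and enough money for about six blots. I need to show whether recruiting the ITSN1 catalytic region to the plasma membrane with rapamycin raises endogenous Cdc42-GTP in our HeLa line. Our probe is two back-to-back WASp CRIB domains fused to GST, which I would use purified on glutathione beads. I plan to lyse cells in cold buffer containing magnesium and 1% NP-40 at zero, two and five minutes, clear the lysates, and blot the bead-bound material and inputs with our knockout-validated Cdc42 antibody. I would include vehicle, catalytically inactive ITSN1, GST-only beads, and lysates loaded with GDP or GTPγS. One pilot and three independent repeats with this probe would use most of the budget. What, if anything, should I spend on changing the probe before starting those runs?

The job of this probe is to hold Cdc42-GTP through a few washes while leaving Cdc42-GDP behind. The WASp CRIB region binds the active form tightly and selectively, so I would want a specific reason before spending any of your three weeks on cloning and purification.

The tandem arrangement is the obvious thing to question. One domain might crowd the other, or the fusion might be partly clipped in bacteria. Either would mainly reduce capacity, and with probe in excess on the beads, you don't need both domains working on every molecule. Your GDP and GTPγS lysates will show directly whether the preparation distinguishes the two states.

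A tight binder would worry me more if you were expressing it in cells, where it could compete with effectors and shield Cdc42 from inactivation. Yours only meets Cdc42 after lysis, so it cannot disturb the response to rapamycin, and protecting the GTP-bound form at that stage helps you. Some binding to related GTPases is possible too, but your knockout-validated antibody means that you won't mistake them for Cdc42.

Then there is what happens in the tube. Cdc42 can hydrolyze its GTP during handling, and ITSN1 could keep exchanging nucleotide after lysis. Cold slows both, magnesium stabilizes the bound nucleotide, and the vehicle samples contain the same amount of ITSN1. The inactive construct covers effects of rapamycin or recruitment alone, GST-only beads reveal sticking, and the inputs account for differences in total Cdc42. A redesigned probe would improve none of this.

What I am least sure of is the size of the response, because endogenous active Cdc42 is a small pool and a blot averages over all the cells. I am much more confident about the binding chemistry, and your pilot tests both. Four runs also leave you about two blots for a failed transfer or an ambiguous repeat, whereas validating a new probe would probably consume that reserve.

So spend nothing on changing the probe. Run the pilot as you have designed it and, provided the GDP and GTPγS lanes separate clearly, go straight on to the three repeats.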